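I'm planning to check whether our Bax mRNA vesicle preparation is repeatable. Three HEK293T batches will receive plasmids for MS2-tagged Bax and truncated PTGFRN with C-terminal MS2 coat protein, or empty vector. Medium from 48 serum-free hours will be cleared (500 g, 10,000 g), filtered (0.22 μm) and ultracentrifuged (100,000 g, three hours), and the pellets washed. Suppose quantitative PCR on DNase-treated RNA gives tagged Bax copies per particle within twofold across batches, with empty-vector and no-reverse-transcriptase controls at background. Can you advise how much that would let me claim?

Let's follow the material from transfection to pellet. Plasmid and transfection complexes can persist and sediment, and the plasmid carries our PCR target. To explain the signal, though, DNA would have to survive DNase and amplify without reverse transcriptase. That control is at background, so we can dismiss it.

Next we have the PTGFRN fusion and its RNA cargo, which might change vesicle size or markers. That could matter when comparing them with empty-vector vesicles, but our comparison is among three batches carrying the same constructs. A shared shift doesn't undermine their agreement. It would have to push very different fractions below the particle counter's detection limit in different batches, enough to mask real variation in RNA, and that is unlikely with fixed handling and settings.

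Then we have Bax itself, which can kill producer cells if translated, especially over 48 hours without serum. Our clearing spins and filter remove cells and large apoptotic bodies, but small fragments and RNA-protein complexes can pass through and pellet during three hours at 100,000 g. Washing won't remove everything that sediments again. This contribution could be substantial, and the empty vector can't reveal it because it makes no tagged RNA. It limits what we can say about where the RNA sits, while leaving the measured agreement between preparations intact.

So we can claim that three independent preparations gave tagged Bax RNA per particle within twofold, and that the signal is construct-specific and not plasmid carryover. That answers the repeatability question for this measure. We should call it RNA associated with the vesicle preparation, expressed as a bulk average. Claiming encapsulation would take protease and RNase treatment with and without detergent, plus producer viability data to judge debris. MS2-dependent loading, full-length message and delivery would each need their own test.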